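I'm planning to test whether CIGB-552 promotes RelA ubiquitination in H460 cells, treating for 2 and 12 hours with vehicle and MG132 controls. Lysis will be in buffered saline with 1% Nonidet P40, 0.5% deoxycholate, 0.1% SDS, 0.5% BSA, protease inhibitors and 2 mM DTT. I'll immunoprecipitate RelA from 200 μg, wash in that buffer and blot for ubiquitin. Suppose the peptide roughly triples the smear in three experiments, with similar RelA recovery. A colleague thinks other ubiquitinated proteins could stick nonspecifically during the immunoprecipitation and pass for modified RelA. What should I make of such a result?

A ubiquitin blot detects every conjugate recovered on the beads, so the colleague's concern is reasonable in principle. However, lysis and washing in Nonidet P40, deoxycholate and SDS, with BSA as a competitor, suppress casual sticking, and the input is modest. Constant background would shrink the apparent increase. To create a tripling, background would have to rise with treatment and supply about two thirds of the treated signal. That would require both substantial carryover through these washes and a large general accumulation of conjugates, which is plausible with MG132 but much less so with the peptide.

Specifically bound partners are a separate possibility, since this buffer does not fully denature complexes and IκBα can remain attached to RelA. Ubiquitinated IκBα is normally destroyed quickly, though, so it is unlikely to dominate the smear in cells without proteasome inhibition. It deserves more weight in the MG132 lanes.

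The buffer also lacks a dedicated deubiquitinase inhibitor, and DTT keeps those enzymes active. Chains may be trimmed after lysis, but this would mainly weaken the signal in all samples and is unlikely to manufacture a reproducible increase.

The result would therefore be good evidence that CIGB-552 increases ubiquitinated RelA, particularly if the smear runs upward from about 65 kDa, and nonspecific sticking is an unlikely explanation. A control IgG precipitation from treated lysate, alongside an input ubiquitin blot, would answer the colleague directly. Formal proof of covalent attachment would come from one repeat with lysis in hot 1% SDS, diluted tenfold before precipitation. The threefold figure is semiquantitative, and distinguishing faster ubiquitination from slower removal would require comparing peptide plus MG132 with MG132 alone.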